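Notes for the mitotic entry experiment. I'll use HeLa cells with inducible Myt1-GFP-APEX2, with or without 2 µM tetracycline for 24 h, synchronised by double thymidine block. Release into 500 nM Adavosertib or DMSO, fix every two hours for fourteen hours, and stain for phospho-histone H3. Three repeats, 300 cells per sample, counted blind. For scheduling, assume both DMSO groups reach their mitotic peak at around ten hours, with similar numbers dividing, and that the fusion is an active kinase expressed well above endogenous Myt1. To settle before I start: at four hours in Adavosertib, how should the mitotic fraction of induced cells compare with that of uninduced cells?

Four hours after release, your cells should mostly be in S phase, with Cdk1 restrained by Wee1 and Myt1. Adavosertib at 500 nM inhibits Wee1 while largely sparing Myt1, so extra active Myt1 should oppose premature entry.

Induction could itself hold cells in interphase and mimic resistance. That would require a substantial arrest, however, and your DMSO groups peak together with similar numbers dividing, which rules it out.

Among the other ingredients, thymidine leaves replication stress that favours forced mitosis, but does so in both groups. Tetracycline can inhibit mitochondrial translation, although 2 µM for a day should do little. DMSO is matched, and APEX2 does no appreciable labelling without peroxide and substrate. The washes deserve some care because rounded mitotic cells detach easily, so retain floating cells or fix gently. Such losses would tend to shrink the difference without reversing it.

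Expect a clearly lower phospho-histone H3 fraction in induced cells at four hours. As a rough guess, uninduced cells might reach 20 to 40%, with induced cells at half that or less and both DMSO groups near zero. Induced cells may catch up later, so keep the full time course.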